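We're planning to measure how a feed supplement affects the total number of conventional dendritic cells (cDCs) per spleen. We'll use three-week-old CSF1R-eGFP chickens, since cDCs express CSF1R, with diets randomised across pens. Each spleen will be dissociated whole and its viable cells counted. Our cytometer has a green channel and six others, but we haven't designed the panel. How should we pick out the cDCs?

People will worry that diet changes spleen size and distorts percentages, but your whole-spleen cell counts let you report absolute numbers.

I'd look harder at the step from "these cells express the gene" to "its reporter will mark them all". Engineered tools often cover a population unevenly, and a measurement that assumes full coverage comes up short. In electroporated mast cells, for example, an added gene can seem feeble simply because many cells never received it and secrete as before.

For you, the unreached cells would be cDCs that don't glow. Starting from green would lower your totals, and if diet altered the share that glows, you could mistake that for a change in cell number.

The dietary effect is only a possibility, but the shortfall is known. Roughly 20% of splenic cDCs in these birds are eGFP-negative or low, though their surface CSF1R is no lower. Build the panel around a viability dye, anti-FLT3 and fluorescent XCL1 to detect XCR1. Take a broad leukocyte gate, then singlets, then live cells, since dead ones also bind XCL1. From all of these, gate the distinct FLT3-high XCR1-positive cluster. Multiply its fraction of live singlets by your viable cell count, and only afterwards note how much of each bird's cluster is green.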